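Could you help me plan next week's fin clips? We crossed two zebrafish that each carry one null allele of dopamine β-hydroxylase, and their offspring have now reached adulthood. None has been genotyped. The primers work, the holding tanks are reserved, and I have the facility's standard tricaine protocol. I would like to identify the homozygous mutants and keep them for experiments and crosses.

Most people would start at the standard 0.16 mg/ml and reduce it if fish struggled. However, that concentration often kills adult dbh homozygotes, so your first warning could be a dead mutant. They survive 0.08 mg/ml, which every fish should therefore get from the outset. Dilute 2 ml of buffered 4 mg/ml stock to 100 ml with system water. Allow extra time, cut only when the fish is unresponsive, and never strengthen the bath. This is one laboratory's working dose, so record recovery by genotype. Keep spare mutants for your crosses, since mating sometimes kills them too.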